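A default setting can hide the ability of anything that works best somewhere else. Injected into mouse muscle, like the mRNA vaccine it is being compared with, a protein vaccine may scarcely rouse the intended immune cells. The same dose works in the abdominal cavity, possibly because the protein keeps its shape there.

Likewise, a plant enzyme may leave bacterial signalling molecules uncut after routine extraction and assay at pH 5, yet cleave them after altered handling and assay at pH 7. Which change matters is unknown. Both negatives belong to the procedure as much as to the protein.

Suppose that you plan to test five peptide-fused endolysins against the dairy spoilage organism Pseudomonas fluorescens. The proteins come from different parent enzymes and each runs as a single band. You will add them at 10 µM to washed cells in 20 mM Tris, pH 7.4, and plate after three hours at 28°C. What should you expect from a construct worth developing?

Five different proteins get one opportunity each, so a poor fit will be indistinguishable from inability. Tris occupies the position of the muscle injection or the acidic assay, and a worthwhile construct might give as many colonies as its control.

With Salmonella, salt-free Tris at pH 7.4 can conceal killing that appears in HEPES at the same pH or in slightly more alkaline Tris. The effect is unexplained, and only suspected for Pseudomonas. Check before writing "inactive":

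1. Prepare 20 mM Tris and 20 mM HEPES, each at pH 7.4 and 8.0, measured at 28°C.
2. Test every fusion in all four against a million CFU/mL, beside storage-buffer controls.
3. Neutralise and plate at 0, 1, 3, 6 and 12 hours.
4. Confirm any rescue in three independent cultures, and label that fusion conditionally active.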